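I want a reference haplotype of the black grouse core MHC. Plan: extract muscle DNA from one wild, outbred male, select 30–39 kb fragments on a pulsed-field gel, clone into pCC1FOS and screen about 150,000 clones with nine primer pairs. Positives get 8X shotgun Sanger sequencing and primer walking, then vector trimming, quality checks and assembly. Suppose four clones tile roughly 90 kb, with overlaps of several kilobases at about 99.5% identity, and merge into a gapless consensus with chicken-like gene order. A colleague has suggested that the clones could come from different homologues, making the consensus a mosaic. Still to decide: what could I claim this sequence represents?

If I imagine this reference proving wrong despite clean reads, no gaps and the expected gene order, I have to look for a step those checks cannot see. That step is joining the clones. Each fosmid carries one molecule from one chromosome, but my library contains both homologues, and a wild, outbred male is very likely heterozygous at the MHC. Both copies would amplify with my primers and look chicken-like. With four clones drawn without regard to origin, the chance that all share a homologue is only about one in eight.

Do the overlaps improve those odds? At 99.5% identity, I have five differences per kilobase, or 20 in a 4 kb overlap. Finished Sanger sequence should have roughly one error per 10 kb or fewer, so clones from the same chromosome should differ there at about one site or none. My mismatches are far too numerous for that, yet entirely plausible for alleles. If they are well supported in both clones' traces, they are positive evidence that the path switches homologues. The consensus could even mix alleles within an overlap, creating a gene sequence the bird never carried.

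I also wonder about joins between duplicated class I or class IIB genes. That seems less likely if the overlaps extend into single-copy sequence, which I can check directly.

So my colleague is very probably right. I can claim a composite sequence of the core MHC from one male, useful for gene content and order, but I cannot call it a haplotype. I would report the four inserts separately as phased segments, marking the joins and differences. For a true haplotype, I would type more positive clones at the bird's heterozygous sites and choose a path with essentially identical overlaps spanning those sites, or phase the region with long reads.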